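Anyone assaying a heat-resistant phosphatase reporter in mice would naturally assume that heating the extract and adding an inhibitor silences the animal's own phosphatases. In kidney, an unidentified enzyme can withstand both. Its signal makes the reporter seem active in an organ where it may be absent.

A biologist tracing mammary cells likewise expects a drug-controlled marking system to rest when the drug is withheld. During pregnancy, however, marked clones can arise in mice never dosed, probably through promoter leak, and be mistaken for descendants of cells labelled earlier.

Both have counted a suppressed activity as a missing one.

**Exercise**

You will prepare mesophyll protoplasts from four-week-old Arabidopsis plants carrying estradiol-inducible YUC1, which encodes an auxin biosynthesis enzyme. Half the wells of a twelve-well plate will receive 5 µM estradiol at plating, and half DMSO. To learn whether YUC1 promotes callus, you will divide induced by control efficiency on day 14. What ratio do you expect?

**Solution**

The denominator comes from a system presumed silent, and any activity left in such a system can raise the baseline. The DMSO wells correspond to the heated extract and the undosed mouse. Basal YUC1 expression is the surviving activity, and extra callus is its signal.

This leak can be sufficient to push callus formation above wild type. Strong induction can also forfeit the gain, a fact about these cells that neither parallel predicts. Expect a ratio near or below one, wrongly suggesting that the gene cannot help.

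Replace the denominator with wild type given the identical treatment, at every dose including zero. For each genotype, prepare one untreated well and two series of vehicle, 0.1, 1 and 5 µM estradiol, each containing 0.1% DMSO. Treat one series at plating and the other on day 4, since induction shortly before the first divisions can be more effective. Repeat these 18 wells with three independent isolations, and reserve within-line ratios for choosing dose and time.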